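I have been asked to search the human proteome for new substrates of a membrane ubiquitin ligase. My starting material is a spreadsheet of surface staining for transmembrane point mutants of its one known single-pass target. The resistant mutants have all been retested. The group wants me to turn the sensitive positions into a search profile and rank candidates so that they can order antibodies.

My profile would assume that the ligase needs those native residues. The spreadsheet only shows that certain substitutions are incompatible with downregulation. If they disrupt an otherwise merely permissive helix, I will rank the proteome by a motif that does not exist.

So I will first request an equal-length polyvaline replacement of the whole hydrophobic segment, with anchors, juxtamembrane regions and tail lysines intact. It must assemble and show comparable surface expression. Wild type and a resistant tail truncation go in the same run. From geometric mean staining, I will compute 1 − (log P − log B)/(log M − log B), with P for ligase present, M for ligase absent and B for target-negative cells.

If susceptibility survives, the replaced positions stay out of my search. I would then ask for polyleucine to test native valines, and for scans of both flanks. If susceptibility is lost, ideally with another ligase still active, add-back experiments can guide a provisional profile.

I cannot predict which is likelier from the thin evidence available. The antibody order should wait.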